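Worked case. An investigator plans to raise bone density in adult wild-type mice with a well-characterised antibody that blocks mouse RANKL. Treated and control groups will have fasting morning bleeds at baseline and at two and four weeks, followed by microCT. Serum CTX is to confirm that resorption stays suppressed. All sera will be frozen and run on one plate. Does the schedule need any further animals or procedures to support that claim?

Drift between assay runs is dealt with by the single plate. A subtler question arises whenever an overall output is compared between groups of different build, since a larger source can conceal weaker activity. Some dense-boned mutants have raised CTX although their osteoclasts scarcely work, probably because so many cells line the expanded surface. Such lines must be judged by resorption in culture.

For this to happen, the dense skeleton must be rich in osteoclasts. RANKL is required for their formation and survival, so blocking it depletes them. Cell number and resorption fall together, leaving no enlarged population to prop up the marker. Following this kind of treatment is a standard use of CTX.

The schedule is sufficient. Express each mouse's CTX relative to its baseline, compare the groups at both later bleeds, and take a sustained fall as confirmation.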